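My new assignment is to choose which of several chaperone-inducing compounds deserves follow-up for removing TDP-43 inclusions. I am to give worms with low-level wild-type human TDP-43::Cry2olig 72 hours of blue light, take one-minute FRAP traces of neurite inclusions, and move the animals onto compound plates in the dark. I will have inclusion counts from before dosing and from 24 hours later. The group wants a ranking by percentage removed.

These counts arise from light driving the fusion into inclusions, followed by whatever happens to them in darkness. Even untreated, they give flat FRAP traces for six hours and then are gone by roughly twelve. At 24 hours, a useless compound could look like a complete success.

I will therefore dose at lights-off and compare each compound with vehicle within six hours. Since the result is not uniform across labs, I will first count inclusions in our vehicle-treated strain at 0, 6, 12 and 24 hours and at my intended endpoint. I need equal lengths of intact neurite, fixed settings, unlit siblings of matching age and new animals for every count.

What removes the inclusions is unresolved. Disassembly, degradation and expulsion from the neuron are all possible, and counting cannot separate them. That stops me from claiming that a hit makes TDP-43 soluble, but it does not alter my schedule.

I will choose an endpoint at which vehicle counts are still high and rank the compounds by how far below vehicle they bring them.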